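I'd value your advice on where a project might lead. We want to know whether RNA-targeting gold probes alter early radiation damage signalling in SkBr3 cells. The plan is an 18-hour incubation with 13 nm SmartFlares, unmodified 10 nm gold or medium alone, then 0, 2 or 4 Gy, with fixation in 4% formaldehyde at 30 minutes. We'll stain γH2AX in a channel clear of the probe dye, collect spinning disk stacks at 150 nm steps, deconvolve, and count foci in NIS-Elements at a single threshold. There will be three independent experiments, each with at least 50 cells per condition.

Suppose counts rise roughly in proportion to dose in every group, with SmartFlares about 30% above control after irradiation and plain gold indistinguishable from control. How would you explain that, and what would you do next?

It helps to start with whether the counting can support a 30% difference. At roughly 20 to 30 foci per Gy, 4 Gy gives about 100 foci, each around half a micron across, in a nucleus of several hundred cubic microns. Some will merge, and a fixed threshold will miss faint ones. However, severe crowding would flatten the dose response and tend to shrink the difference, whereas your counts stay proportional. With shared staining and a clear channel, there is little reason for a 30% technical bias in just one group. A quick threshold sweep should confirm that.

Next, could the gold simply absorb more radiation? A 13 nm particle weighs about 2 × 10⁻¹⁷ g, so a rough load of 10,000 to 100,000 particles is 0.01 to 0.1% of a 2 ng cell. That might add 1 to 10% to the average dose with kilovoltage X-rays, and almost nothing at megavoltage. Most particles also sit in endosomes, beyond the reach of their shortest-range electrons to the DNA. Extra absorption is therefore unlikely to explain it all.

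Finally, cells with more DNA acquire more breaks. A 30% rise would need mean DNA content to move from about 1.3 to 1.7 times the G1 value. That is a major arrest within 18 hours for these slowly dividing cells, so it is unlikely and would be easy to spot.

I would read this as a real, modest increase in early γH2AX signalling associated with the coated probe, most likely through its oligonucleotide shell changing uptake or the cellular response. It does not yet implicate RNA targeting, because bare gold differs in both coating and delivery. Next, compare targeted and scrambled probes on the same core, measuring cellular gold by ICP-MS and recording DNA content. If the effect holds, use a repair time course and clonogenic survival to learn whether it means lasting damage.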